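Degradation assays in frog egg extract measure what share of a protein is open to destruction. Protein made in blood cell lysate, however, can arrive already phosphorylated, and so reach a protected form sooner. Comparing it with a dephosphorylated portion reveals the underestimate. A supposedly neutral part of a procedure can change the molecules being counted.

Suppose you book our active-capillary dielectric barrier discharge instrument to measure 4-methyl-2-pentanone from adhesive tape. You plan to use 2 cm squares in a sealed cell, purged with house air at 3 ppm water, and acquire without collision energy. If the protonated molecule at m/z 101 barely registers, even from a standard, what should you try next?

Before loading more tape, consider that ionisation is chemistry too, and can move signal into forms you aren't counting. Our discharge stands where the lysate did. It depletes 101 in favour of lighter ions, making the tape seem cleaner than it is.

With air this dry, protonation still prevails over NO⁺ adduct formation. The donor, m/z 29 and probably N₂H⁺, releases enough energy to destroy nearly all the protonated ketone, mimicking collision-induced dissociation.

Phosphates can be removed afterwards, but fragmentation must be prevented. Pass three quarters of the flow through a pure-water bubbler, wait eight minutes or longer, and rerun the standard. Once 101 and its hydrate dominate, measure your tape at that same humidity.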